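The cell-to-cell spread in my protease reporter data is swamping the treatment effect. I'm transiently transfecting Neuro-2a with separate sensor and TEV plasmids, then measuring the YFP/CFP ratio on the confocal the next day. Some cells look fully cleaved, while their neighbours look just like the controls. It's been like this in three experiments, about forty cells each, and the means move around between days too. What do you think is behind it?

My best bet is uneven delivery of the two plasmids. Cells with plenty of TEV have cut everything by the next day, while neighbours with little or none look like controls. Your mean then mostly reflects co-transfection efficiency, which changes from day to day.

To check, stain for the protease or use a version linked to mCherry through a 2A peptide, and plot each cell's ratio against that signal. If the uncleaved cells lack protease, you have your answer. Then compare treatments within a matched expression range, or put sensor and protease on one plasmid. For now, premix the DNAs before adding reagent and split one transfection between treatment and control.

If cells with moderate protease are still mostly uncut, check whether the site sits directly against a fluorescent protein. That can slow cleavage so much that only the highest expressers finish overnight. Try ENLYFQG followed by a charged spacer of about ten residues, such as a FLAG tag.

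Fully cleaved cells also can't report any further increase, so once delivery is even, titrate the protease down or read earlier, aiming for about half cleavage. If the spread persists, a stable sensor line with inducible TEV is the best fallback.

Imaging may add to the daily drift. Keep laser power and gain fixed, subtract background, and exclude very dim or saturated cells. Plotting ratio against directly excited YFP in sensor-only cells will expose any brightness artefact.

Normalise each day to uncleaved and fully cleaved controls, and treat each experiment as one replicate. Measure a few hundred cells if you can, and report the fraction cleaved, since a mean describes two populations poorly.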